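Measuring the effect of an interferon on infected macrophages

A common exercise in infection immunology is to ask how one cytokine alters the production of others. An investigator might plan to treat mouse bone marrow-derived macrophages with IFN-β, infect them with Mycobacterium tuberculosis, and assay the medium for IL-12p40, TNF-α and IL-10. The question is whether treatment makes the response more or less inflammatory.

The answer depends on when the interferon is supplied. At infection, 2 ng/ml IFN-β reduces IL-12p40 to around a third and also reduces TNF-α, chiefly by way of IL-10. Supplied 8 or 12 h earlier, it increases IL-12p40 and, to a lesser degree, TNF-α. IL-10 still rises, so the familiar argument that more IL-10 means less IL-12p40 fails after long pretreatment. Priming and a loss of sensitivity to IL-10 are possible explanations, but neither is proven.

A sound design makes a prediction for each schedule. Treat separate cultures 12, 8 and 0 h before infecting them all together. Provide infected vehicle controls for each time, with the same medium handling. Measure the three cytokines 24 h after infection, and compare each treatment only with its own control.

The reversal is established for C57BL/6 cells and strain H37Rv at this dose and harvest time. Elsewhere, check for it by comparing a 12 h lead with simultaneous addition in independent preparations. In the established system, expect pretreatment to raise IL-12p40, and run simultaneous addition beside it.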